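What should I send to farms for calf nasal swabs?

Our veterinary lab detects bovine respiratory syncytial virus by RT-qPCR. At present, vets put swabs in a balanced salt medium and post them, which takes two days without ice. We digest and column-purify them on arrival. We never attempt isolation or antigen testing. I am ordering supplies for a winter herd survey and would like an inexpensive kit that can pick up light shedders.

Send tubes that already contain proteinase K in plain water. For each, combine 20 µL of 20 mg/mL stock with 980 µL of nuclease-free water.

Mucus carries RNases, and your present routine gives them a two-day head start. Protease that is there from the moment of swabbing probably protects the RNA by digesting them. You might expect such a dilute enzyme to die in a vet's cupboard, but it lasts roughly a fortnight at room temperature without buffer. Adding it to salt medium may not give the same protection.

Within three days of sampling, incubate the still-capped tubes for half an hour at 37°C and another half hour at 75°C. Keep your columns for sensitivity, and assume the contents are infectious until you have validated that heating.

This approach rests on limited SARS-CoV-2 evidence, so check it for cattle. Spike your virus at two levels, one barely detectable, into new and stored tubes, with and without pooled calf mucus. Extract after zero, one and three days at your worst postal temperature, beside a commercial stabilizer reference. Then confirm with paired calf swabs.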